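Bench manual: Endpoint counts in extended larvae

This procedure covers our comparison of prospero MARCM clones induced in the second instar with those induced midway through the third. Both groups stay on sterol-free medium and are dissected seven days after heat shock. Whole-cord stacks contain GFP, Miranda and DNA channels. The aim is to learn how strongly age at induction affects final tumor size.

1. Find tumors using Miranda alone. By this stage, many late-induced neuroblasts appear quiescent and have lost GFP, so green outlines would exaggerate the age effect.
2. Count every cell in each connected, three-dimensional group of excess neuroblasts, because unlabelled members remain mutant.
3. Exclude normal neuroblasts by their isolated positions in matched controls, since aging makes size unreliable.
4. Report the GFP-positive proportion separately for each group, because no shared correction exists.
5. Verify that Miranda and GFP counts agree in young clones, since this grouping rule lacks independent validation.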